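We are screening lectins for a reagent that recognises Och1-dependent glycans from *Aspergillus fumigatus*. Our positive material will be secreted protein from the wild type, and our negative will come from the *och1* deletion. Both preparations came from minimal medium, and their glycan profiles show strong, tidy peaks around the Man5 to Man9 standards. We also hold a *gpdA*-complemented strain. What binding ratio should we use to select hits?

No cutoff will work until your positive material contains the target. In minimal medium, wild-type *A. fumigatus* lacks detectable Och1-dependent glycans, whereas in Sabouraud broth it makes them. Your tidy peaks are probably cores, so even an ideal lectin could bind both preparations equally.

1. Prepare secreted protein from all three strains after three days at 37 °C in each medium.
2. Use one lot of Sabouraud without yeast extract. Make a mock preparation from uninoculated broth, since lectins may bind its ingredients.
3. Profile again, including sizes well above Man9. Approve a wild-type preparation only if it has peaks that the deletion and mock lack and complementation restores.
4. Screen at equal protein loading, setting the cutoff from the scatter of replicate deletion and mock wells.

Should only the *gpdA* strain show extra peaks, the enzyme is functional and you should explore other media. That strain may overstate natural levels, so validate hits on wild-type material. Abundances are not well established, which is another reason to profile every preparation.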